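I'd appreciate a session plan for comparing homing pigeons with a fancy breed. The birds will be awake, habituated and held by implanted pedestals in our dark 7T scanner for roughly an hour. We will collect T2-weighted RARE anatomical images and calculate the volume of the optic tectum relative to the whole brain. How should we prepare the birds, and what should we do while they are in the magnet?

Use an ordinary structural protocol. Habituated pigeons can close their eyes and appear to doze, which matters when you are recording BOLD responses to something they should be seeing. In that setting, overnight water restriction and a sip with each light are worth considering if a combined response answers the question. You are measuring tissue volume, which doesn't depend on attention or open eyes, so deprivation and rewards have nothing to offer.

1. Habituate both breeds to the holder and scanner noise on the same schedule, building up to the full session over about three weeks under your approved protocol.
2. Provide water as usual in the home cage until the session. This also avoids introducing differences in hydration.
3. Fix the pedestal at the same head angle each time, support the body comfortably, and monitor breathing. A bird that shuts its eyes and breathes normally can be left alone.
4. Take a localizer, shim, and confirm that the field of view covers the entire brain, including both optic lobes.
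5. Use the same coil, voxel size and sequence timing for every bird. Alternate the breeds across scanning slots so that scanner drift can't imitate a breed difference.
6. Acquire several shorter repeats. Inspect each for blurring or ghosting, replace any spoiled ones, and then align and average them.
7. Outline the tectum and whole brain using written boundary rules and coded filenames. Have a second person trace a subset to check agreement.
8. Report absolute volumes and the tectum-to-brain ratio. Compare breeds with whole-brain volume as a covariate too, since brain parts need not scale in proportion.

Go ahead with normally watered birds resting in the dark, with no stimuli or rewards, and return them to their cages once the images pass inspection.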